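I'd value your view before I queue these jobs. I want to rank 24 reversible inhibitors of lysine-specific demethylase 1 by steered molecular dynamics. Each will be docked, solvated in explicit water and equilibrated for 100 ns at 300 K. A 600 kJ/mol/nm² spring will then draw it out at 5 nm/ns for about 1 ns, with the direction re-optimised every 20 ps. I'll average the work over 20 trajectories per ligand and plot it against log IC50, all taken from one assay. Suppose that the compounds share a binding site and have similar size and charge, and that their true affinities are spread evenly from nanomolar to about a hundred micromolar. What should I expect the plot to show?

Ranking by pulling work grew up on small ligands leaving defined pockets in folded proteins. It relies on the ligands starting from a common site, meeting comparable drag and leaving without tearing the protein. LSD1 fits reasonably well: its catalytic domain is stably folded, its substrate cavity opens to solvent, and your inhibitors are noncovalent and alike in size and charge. Updating the direction should also reduce collisions with the walls.

The main concern is speed. At 5 nm/ns you are far from equilibrium, and the work will probably run to hundreds of kJ/mol, while five decades of affinity represent only about 29 kJ/mol. To spoil the ranking, however, friction would have to vary between ligands, independently of affinity, by about as much as the binding-related spread in work. Similar compounds pulled at one speed should experience similar solvent drag, which mostly adds an offset. Much of the remaining dissipation comes from breaking contacts, so it tends to be greater for tighter binders. Another speed would change the slope and intercept, but is unlikely to erase the trend over so wide a range.

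The cavity is also roomy enough for docking to choose a wrong pose, which 100 ns may not correct. That could give you a few outliers, but a large share of the poses would have to be wrong to lose the relationship. With a known common site and FAD retained in the model, I wouldn't expect that.

You should expect a clear, roughly linear downward trend, with the greatest mean work at the lowest log IC50. As a rough estimate, the correlation coefficient might be −0.6 to −0.8. Nanomolar compounds should separate from the weakest ones, while neighbours within about tenfold will often swap places. I would queue the jobs as planned and treat the work as a relative score, since its magnitude will far exceed the binding free energy.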